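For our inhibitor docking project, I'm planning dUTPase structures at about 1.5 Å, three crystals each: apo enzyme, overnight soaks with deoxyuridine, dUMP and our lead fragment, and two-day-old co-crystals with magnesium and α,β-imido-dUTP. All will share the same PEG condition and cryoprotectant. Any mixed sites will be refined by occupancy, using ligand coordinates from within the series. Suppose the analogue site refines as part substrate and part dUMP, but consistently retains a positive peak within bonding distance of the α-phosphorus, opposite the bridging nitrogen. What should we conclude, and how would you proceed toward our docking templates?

A peak in line with the bridging nitrogen will look like a trapped pentacoordinate intermediate, but an incomplete product model is more likely. The imido analogue can hydrolyse slowly, and two days with enzyme and magnesium makes partial turnover plausible. In-line attack inverts the α-phosphorus, leaving the new oxygen of dUMP just where you describe the peak.

Your mixed model may seem to account for that already. However, its dUMP coordinates would come from a soak, where the phosphate can settle into a different position without the leaving group beside it. Product formed in place may keep the freshly inverted pose. Refining only occupancies cannot move an oxygen into that density, and all three crystals would reproduce the same error. Even at 1.5 Å, two overlapping tetrahedral phosphates can resemble one trigonal bipyramid.

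The attacking water alone fits poorly, since it should sit over 3 Å from the substrate phosphorus. Magnesium would coordinate the oxygens and could not sit within bonding distance of phosphorus, and neither could PEG or cryoprotectant. A true phosphorane is not strictly excluded, but it should be far too short-lived to accumulate. I am fairly confident in the mixture reading, though less so in the exact product pose.

Treat the site provisionally as substrate plus dUMP in a pose your soak did not capture. Rebuild that dUMP with its phosphate inverted and an oxygen in the peak, then refine its coordinates under normal tetrahedral restraints, checking that the difference density clears with sensible B factors in all three crystals. For the substrate template, freeze co-crystals as soon as they are usable and take the intact analogue complex from those. The apo, deoxyuridine, dUMP and fragment structures can go forward as planned, while the mixed site stays out of the docking set.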